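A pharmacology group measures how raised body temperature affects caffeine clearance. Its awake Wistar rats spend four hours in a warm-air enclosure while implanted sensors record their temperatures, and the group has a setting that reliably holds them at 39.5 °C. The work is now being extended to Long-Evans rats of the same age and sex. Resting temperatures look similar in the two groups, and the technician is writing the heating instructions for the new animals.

The usual approach is to copy the Wistar setting, perhaps a degree lower, but this assumes that both kinds of rat make and shed heat alike.

An awake animal produces heat continuously and warms until its losses equal that production. At this plateau, B = A + G, where B is body temperature, A is air temperature and G is the gap between them. The required setting is therefore A = target − G.

Resting readings cannot supply G, because an animal at room temperature can regulate away differences that emerge in the heat. In mice, C58/J rests cooler than C57BL/6J, yet needs 33.5 °C air to hold 39.5 °C, against 38.5 °C for C57BL/6J. At the higher setting it overshoots 40 °C. Those numbers do not transfer to rats, but they show that one species can span five degrees.

G may also change with A, so one reading cannot be extrapolated. Since too little heat only costs time and too much can kill, the search must run upward.

1. Agree rat-specific stopping temperatures, fluids and cooling with the veterinarian.
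2. Choose two or three Long-Evans rats that have fully recovered from implantation.
3. Start at least five degrees below the Wistar setting, at the usual humidity.
4. Record temperatures at five-minute intervals until level, then at intervals of twenty minutes or less.
5. After a plateau below target, raise the air by 0.5–1 °C and wait for the next plateau.
6. Lower it when the hottest rat nears the top of the range. Remove and cool any that reaches the stopping temperature or shows distress.
7. Accept a setting when every individual stays in range for four hours.
8. End routine sessions with staged cooling to avoid rebound hypothermia.

Compare clearance at matched body temperatures and state both settings. Repeat the check if the enclosure, humidity, sex or age changes.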